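Ten millimolar magnesium suits the repair enzyme APE1 when it cuts DNA at a missing base. Attach a peptide to that site, and cutting almost stops. Yet with far less magnesium and slight acidity, the supposedly resistant site is slowly cut, for reasons unknown. Conditions inherited from a familiar molecule can give a false verdict on its altered relatives.

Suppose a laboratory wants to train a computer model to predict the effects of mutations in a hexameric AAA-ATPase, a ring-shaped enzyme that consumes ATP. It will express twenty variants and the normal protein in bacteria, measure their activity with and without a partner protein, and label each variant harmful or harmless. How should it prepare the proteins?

Borrowing the normal protein's recipe would treat the variants like those peptide-bearing sites. Some would look broken, others deceptively healthy, and the model would learn the wrong labels. Here, however, the influential ingredient acts before the assay, so the remedy must start earlier.

Whether the nucleotide ADP is present during purification can determine how a variant behaves, and a quick dose of ATP afterwards does not wipe out that past. Neither recipe is always better. The laboratory should split all twenty-one batches before opening the cells, carrying half through with 1 mM ADP in every buffer and half with none. It should then match ADP levels in the assays, judge each variant against normal protein of the same history, and label any disagreement as dependent on preparation.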